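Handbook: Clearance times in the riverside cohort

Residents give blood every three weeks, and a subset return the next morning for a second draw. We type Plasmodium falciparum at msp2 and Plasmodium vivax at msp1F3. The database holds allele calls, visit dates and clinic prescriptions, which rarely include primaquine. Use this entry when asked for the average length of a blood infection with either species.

Expect the fitted vivax duration to be too short. Relapses can carry the earlier allele, so the model tends to cut one long infection into several brief episodes. This also shortens the estimated time to relapse.

1. Specify an acquisition rate for each genotype, a detection probability per sample, and Weibull durations with mean d, shape k and scale d/Γ(1+1/k). Add relapse and liver-clearance rates for vivax. Because infection and clearance times are unseen, sample them with the parameters by MCMC, allowing for treatment and prophylaxis.

2. Build the detection prior from the next-morning pairs, since disagreement over one day mostly reflects missed parasites. Rough starting values are 0.7 for falciparum and 0.5 for vivax.

3. Give most of your effort to simulating our schedule. Vary duration, shape, detectability and relapse rate, including durations several times the fitted one. Refit with the same priors and plot estimates against truth. Any true value that yields an estimate like ours stays plausible. A tight posterior cannot replace this check.

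4. Assess the species separately. Falciparum duration is generally recovered, although low detectability or small k pulls it down.

5. Count runs of consecutive positives and refit vivax without relapses. Mostly isolated positives and a similarly short estimate support brief infections, though missed detections also break runs. Drop alternate visits to see whether spacing drives the answer.

6. Unless step 3 recovers long durations, call the vivax figure a probable lower bound on the mean duration detectable by genotyping. State that the truth may lie well above the credible interval and that relapse frequency is probably overstated. These fits alone cannot show that vivax clears faster than falciparum.

The evidence comes from one model family with constant relapse rates and detectability, and may partly reflect misspecification. There is no standard correction factor, so rely on your simulations.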